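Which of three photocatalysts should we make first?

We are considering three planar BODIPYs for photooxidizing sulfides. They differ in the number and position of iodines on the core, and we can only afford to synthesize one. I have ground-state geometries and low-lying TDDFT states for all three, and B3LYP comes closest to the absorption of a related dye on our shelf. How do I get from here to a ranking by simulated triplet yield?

The usual route is to keep the functional that fits the absorption and propagate a few low states, but that leaves the main source of spin–orbit coupling (SOC) untested. Low ππ* states couple to each other by a few cm⁻¹, whereas their coupling to high iodine lone-pair (nπ*) states reaches hundreds or more. B3LYP can drop these charge-transfer states by over 1 eV. Mixing goes roughly as (SOC/gap)², so a halved gap inflates it fourfold, which could distort your ranking.

For each candidate, obtain about ten singlets and ten triplets with ADC(2), going higher until you see every iodine's nπ* states and the first C–I σ* states. Repeat with several functionals, including M06-2X and Tamm–Dancoff BHLYP, keeping the triple-zeta basis and iodine pseudopotential fixed. Pair states by their orbitals, eliminate functionals that put the iodine states far too low, and choose among the survivors on energies and ordering. Run surface hopping with the strongly coupled upper states included.

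How much the functional changes simulated yields is not established, so repeat any close ranking with your runner-up before ordering reagents.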